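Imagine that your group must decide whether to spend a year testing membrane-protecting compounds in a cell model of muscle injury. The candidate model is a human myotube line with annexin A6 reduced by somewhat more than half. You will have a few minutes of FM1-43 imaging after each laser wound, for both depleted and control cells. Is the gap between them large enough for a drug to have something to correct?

That decision is only as good as your estimate of the gap. If you count just the cells that flood with dye, you may throw away a useful model. You should expect about half the recordings to leave you unable to say whether the cell sealed. Wait an hour, though, and some two thirds of the injured knockdown cells are gone, while about nine tenths of injured controls remain. We know this for a single immortalized line and hairpin, and labs do not all agree, so try it in your cells before committing the year.

Here is how. Grow knockdown and scrambled cultures on grids. Note the positions of your targets and of neighbors you will spare. Use a laser dose most controls survive, and sort the traces into repaired, unrepaired and undetermined. At one hour, divide the number of wounded cells missing by the number you originally wounded. Repeat in independent experiments.

Does that fraction measure failed repair? Not necessarily, because the cells might simply grip poorly. So check that spared neighbors stay, stain for viability, ask whether leaky cells are the ones lost, and confirm with another shRNA. If the dye is ambiguous and those checks hold, judge the model on loss, viability and dye together.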